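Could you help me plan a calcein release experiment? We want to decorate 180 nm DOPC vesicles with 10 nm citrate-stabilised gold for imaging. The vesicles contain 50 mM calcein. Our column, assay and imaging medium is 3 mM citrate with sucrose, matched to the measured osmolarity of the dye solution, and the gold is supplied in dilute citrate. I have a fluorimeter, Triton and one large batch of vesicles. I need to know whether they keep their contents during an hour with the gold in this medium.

The usual approach compares vesicles plus particles against a buffer blank, and it can mislead when NaCl balances the dye. Citrate-stabilised gold can make phosphocholine vesicles leak in 100 mM NaCl while causing negligible release in low salt. Salt alone leaves the blank flat, so the particles get blamed for a joint effect.

Your dye is balanced with sucrose, and you will image in the same medium. There is no added NaCl to separate from the gold, so the ordinary comparison answers your question.

1. Remove free calcein by size exclusion into your medium.
2. Divide the vesicles into replicate samples at equal lipid concentration, and confirm that the starting fluorescence is steady.
3. Add gold to half of them at the particle-to-lipid ratio intended for imaging. Add the same volume of particle-free citrate to the rest as blanks.
4. Record both sets for the full hour at your imaging temperature.
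5. Add Triton to obtain the signal for complete release.
6. Calculate percentage release as 100 × (F − Fblank)/(FTriton − Fblank). Here F is the sample reading, Fblank is the blank at the same time, and FTriton is the reading after lysis.
7. Read free calcein with and without the same dose of gold. Quenching may be negligible, but this confirms that it is not hiding released dye.

If the gold samples track the blanks, report negligible leakage at that dose in buffered sucrose and proceed with imaging. If they rise clearly above the blanks, report that the gold preparation causes release under those conditions.

A flat trace will not tell you whether the decoration worked. Gold of this size can cluster on the membrane and bend it without letting dye out, so judge attachment by electron microscopy.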